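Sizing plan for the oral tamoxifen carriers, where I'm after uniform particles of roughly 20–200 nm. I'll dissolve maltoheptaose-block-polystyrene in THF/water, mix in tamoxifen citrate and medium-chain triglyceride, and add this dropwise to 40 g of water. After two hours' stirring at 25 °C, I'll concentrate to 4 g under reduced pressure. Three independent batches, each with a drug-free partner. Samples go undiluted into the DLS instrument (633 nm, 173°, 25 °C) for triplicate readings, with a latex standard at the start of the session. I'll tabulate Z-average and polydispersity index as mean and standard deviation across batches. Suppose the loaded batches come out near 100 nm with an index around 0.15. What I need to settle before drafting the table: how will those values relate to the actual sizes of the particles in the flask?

If my table proved wrong despite a good latex reading and agreeing batches, I would first suspect measuring the tenfold concentrate undiluted. Multiple scattering would make particles look smaller, and interactions could shift their diffusion. However, backscatter at 173° samples a short path and tolerates considerable turbidity, so I expect a small error, far short of moving 100 nm outside my window. One dilution series would confirm that.

The latex also cannot reveal leftover THF, which could swell particles and raise viscosity. But evaporating to 4 g removes most of the water, and the more volatile THF goes first, so I can dismiss that.

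That leaves weighting. Scattering rises roughly with the sixth power of diameter, so small micelles could be numerous yet barely register. That matters for a claim about particle counts, which would need electron microscopy, but less for describing the oil-loaded carriers.

I would therefore tabulate about 100 nm and 0.15 as a fair intensity-weighted hydrodynamic diameter and index for the particles in the flask, consistent with my target. The diameter includes the hydrated sugar shell, and the index implies a spread of roughly 40%, so the number-average diameter will be smaller, perhaps 50–80 nm.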